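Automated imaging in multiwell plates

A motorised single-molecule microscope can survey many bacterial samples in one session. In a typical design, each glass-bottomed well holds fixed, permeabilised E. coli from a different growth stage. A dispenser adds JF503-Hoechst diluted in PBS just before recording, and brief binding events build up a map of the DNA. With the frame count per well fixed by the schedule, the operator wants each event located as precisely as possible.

Load the dispenser with probe in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, with the final mixture set to pH 8.0. PBS supports transient binding, which makes a switching buffer unnecessary, but it yields fewer photons per frame. The Tris–MEA formulation trims JF503-Hoechst localisation error by around a third. Binding durations are largely preserved, so concern about thiol-induced dark states does not justify excluding MEA. The responsible component is unknown. Verify brightness, unmerged precision and event length in one well, exchanging buffers with three washes at constant settings.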